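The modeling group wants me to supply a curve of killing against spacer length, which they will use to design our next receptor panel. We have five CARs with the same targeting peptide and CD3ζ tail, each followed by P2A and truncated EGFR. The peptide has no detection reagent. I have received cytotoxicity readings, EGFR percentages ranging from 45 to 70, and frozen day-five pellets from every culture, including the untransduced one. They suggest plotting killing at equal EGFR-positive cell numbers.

These percentages arise because ribosomes make two separate proteins from one message, and we stain only the second. How much of the first accumulates is a separate matter. A single construct with good EGFR and almost no CAR would put a dip in my curve, and the next panel would avoid a potentially useful length. The frequency of that failure is unknown, so all five need checking.

Before fitting anything, I will lyse the pellets and run a reducing western with equal protein per lane, using an antibody to the CD3ζ cytoplasmic tail. I expect the native chain around 16 kDa throughout. Each CAR should appear only in its transduced lane, at roughly 0.11 kDa per residue plus glycans. With unsaturated signals, CAR ÷ loading control ÷ EGFR-positive fraction gives me approximate total receptor per transduced cell, though no surface measurement or established pass mark.

Constructs with comparable values go into the fit. Clear outliers get flagged as confounded. Any with barely detectable CAR need sequencing and a marker-free retest, followed by comparison in a common, verified format.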